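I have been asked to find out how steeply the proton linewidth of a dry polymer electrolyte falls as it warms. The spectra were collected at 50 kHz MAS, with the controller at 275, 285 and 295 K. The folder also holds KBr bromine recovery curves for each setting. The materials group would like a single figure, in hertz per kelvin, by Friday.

My denominator is the weak point. Bromine T1 can inflate a temperature interval by half while matching the settings, and KBr's two thermometers can differ by around 10 K. Not every lab sees this, so I'll test ours under the polymer's conditions.

Alongside T1, I'll use the drift-corrected bromine shift, −0.025 ppm/K from a known slow-spinning temperature. Sealed neat methanol will arbitrate: its peak separation Δ in ppm gives T = 409.0 − 36.54Δ − 21.85Δ² over 180–330 K. I'll divide by methanol's interval if either KBr interval falls within 1–2 K of it, and otherwise quote all three slopes.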